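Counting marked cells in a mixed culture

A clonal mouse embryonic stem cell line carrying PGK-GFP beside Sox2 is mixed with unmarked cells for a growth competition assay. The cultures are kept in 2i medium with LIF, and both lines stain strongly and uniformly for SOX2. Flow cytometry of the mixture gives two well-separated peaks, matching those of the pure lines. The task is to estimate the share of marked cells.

A quick count of green cells would miss carriers wherever the host gene had yet to turn on strongly. That is a risk in early embryos, where PGK knock-ins can stay dim until about eight cells at Pou5f1 and until the blastocyst at Sox2. These stem cells already express Sox2 strongly throughout the culture, so there is no onset to wait for. Gate live single cells, set the threshold with the pure lines, and report GFP-positive cells divided by all gated cells.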